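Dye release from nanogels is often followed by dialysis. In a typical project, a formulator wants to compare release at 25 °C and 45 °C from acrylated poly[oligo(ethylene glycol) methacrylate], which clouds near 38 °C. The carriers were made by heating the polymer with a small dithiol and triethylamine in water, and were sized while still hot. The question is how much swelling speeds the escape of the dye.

First establish that carriers exist at 25 °C. Aqueous heating can leave chains uncrosslinked, probably because the reagents stay outside, and apparent release would then reflect dissolution. If cooling reduces scattering to near background, remake the batch. Dissolve polymer at 0.5 mg/mL in tetrahydrofuran with half a mole of dithiol per mole of acrylate and catalytic triethylamine. Immediately add it dropwise to three volumes of rapidly stirred deionized water at 70 °C, vented in a hood, and heat for two hours. This route has limited validation, so confirm reversible swelling before measuring release.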